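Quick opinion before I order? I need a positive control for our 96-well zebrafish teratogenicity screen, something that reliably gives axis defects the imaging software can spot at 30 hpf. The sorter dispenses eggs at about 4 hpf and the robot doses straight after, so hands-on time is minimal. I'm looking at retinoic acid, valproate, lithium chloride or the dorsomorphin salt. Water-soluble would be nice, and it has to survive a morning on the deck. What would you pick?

I'd order all-trans retinoic acid. It works through the chorion and gives head and tail truncations that software should easily spot at 30 hpf. Run one plate at 0.01, 0.03, 0.1, 0.3 and 1 μM, then take the lowest dose that flags nearly every embryo alive.

It does need DMSO (0.1% final) and protection from light. Freeze single-use aliquots, use a covered amber tube on the deck, and compare fresh with morning-old solution in that pilot.

If you can't shield it, choose sodium valproate, piloting 0.1 to 3 mM. It's stable and water-soluble, though its defects overlap more with developmental delay. Lithium is very stage-sensitive and usually pulsed. The dorsomorphin salt can dorsalize much more weakly with chorions on, so you'd probably need to dechorionate, which doesn't suit your workflow.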